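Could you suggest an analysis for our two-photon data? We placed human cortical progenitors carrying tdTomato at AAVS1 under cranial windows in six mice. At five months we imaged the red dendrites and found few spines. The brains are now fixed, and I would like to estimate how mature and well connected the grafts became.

First measure how many grafted neurons you could see. Reporters can switch off during neuronal differentiation, even at AAVS1, so red dendrites may underrepresent mature, spiny cells. Evidence for this bias is limited, so check your own tissue.

Stain for human nuclear antigen, NeuN and DCX. Select human neurons with the red channel hidden, then score native tdTomato against your live detection threshold. Calculate the visible fraction per mouse, comparing DCX-positive with DCX-negative neurons. If the latter are less visible, your images probably understate maturity. Report spine density for tdTomato-positive neurons only.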